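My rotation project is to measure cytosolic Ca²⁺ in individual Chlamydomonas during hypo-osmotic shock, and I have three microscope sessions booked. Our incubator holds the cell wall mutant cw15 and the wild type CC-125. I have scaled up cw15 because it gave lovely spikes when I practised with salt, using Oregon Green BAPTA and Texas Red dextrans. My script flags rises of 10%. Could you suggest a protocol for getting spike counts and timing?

Grow up CC-125 and make it your main strain. Your salt spikes do not predict a response to dilution, because the ranking can flip between those stimuli. Expect roughly half to two-thirds of walled cells to answer a hypo-osmotic shock, and possibly no wall-deficient ones. Extra swelling is not a safe assumption either, since contractile vacuoles manage volume and the wall appears to have little influence on water uptake. The cause of the difference is unknown, and it rests on small samples without genetic rescue, so include cw15 only alongside CC-125.

On each imaging day, deliver both dextrans biolistically, wait two hours, and choose motile cells. Once they are attached, perfuse at 3 ml/min with 1 mM KCl and about 300 µM free Ca²⁺ in 5 mM HEPES at pH 7.4. Stay well below 10 mM Ca²⁺, which causes spontaneous firing.

Start acquiring at 3-5 frames per second, then swap the inflow sharply to 50 µM CaCl₂ in deionized water. You need to get this close to pure water, as a twofold dilution is unlikely to do anything.

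Next, fix your script, which would overlook typical spikes of about 6%. Compute R as green divided by red, apply second-order Savitzky-Golay smoothing over five frames, and estimate R₀ by asymmetric least squares. Flag R/R₀ above 1.03 for at least two adjacent frames, and measure how often that happens without a shock. Keep the flagella out of the cell outline because they have their own spikes.

A responder should begin after about 15 seconds and give around four spikes in the first minute, each filling the cell body for about two seconds. Confirm that 10 µM ruthenium red, or removing external Ca²⁺ with EGTA, suppresses them. If cw15 stays flat, finish with 120 mM NaCl as a dye check and quote 3/n as the approximate 95% upper limit for n silent cells.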